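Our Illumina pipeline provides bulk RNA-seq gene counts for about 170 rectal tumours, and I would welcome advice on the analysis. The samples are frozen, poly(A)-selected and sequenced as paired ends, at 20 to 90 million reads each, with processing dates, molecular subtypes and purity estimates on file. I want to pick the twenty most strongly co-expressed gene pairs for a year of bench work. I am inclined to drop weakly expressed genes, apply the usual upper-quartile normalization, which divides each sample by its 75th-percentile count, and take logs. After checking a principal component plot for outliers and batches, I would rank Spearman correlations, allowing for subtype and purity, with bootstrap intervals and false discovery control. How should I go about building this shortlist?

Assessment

Each count reflects a transcript's share of a library, multiplied by sequencing depth. Treating normalized counts as expression assumes that every gene scales in proportion to the sample's 75th percentile. With depths spanning 4.5-fold, that assumption deserves the closest attention.

On the log scale, normalization subtracts the same quantity from every gene in a sample. If a gene's log count rises with that quantity at a slope of one, the subtraction works. If the slope differs, as can happen when depth tracks RNA quality or library preparation, a residue remains. Two unrelated genes with slopes of 0.5 would both appear lower in deeper libraries and would therefore correlate. Selecting twenty extremes from millions of pairs could favour such genes. Spearman ranks retain the shared trend, bootstrapping reproduces it, and false discovery control treats it as real. A principal component plot can also look acceptable when only a minority of genes is affected.

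Other concerns are smaller. Counting noise mostly weakens correlations and is limited by the expression filter. Subtype and purity could create broad co-expression, but both are already allowed for. Sampling error is modest, since a correlation of 0.8 in 170 tumours has a 95 percent interval of roughly 0.74 to 0.85. That will shuffle close neighbours without promoting unrelated pairs.

The shortlist should therefore not rest on upper-quartile scaling alone. Residual technical correlation is a credible risk, though its extent cannot be known before examining the counts. Keep the filtering, then regress each gene's normalized log expression on smooth terms for log depth and log scaling factor, together with processing batch, subtype and purity, and rank Spearman correlations of the residuals. Before committing bench time, require each candidate to remain strong within the shallow, middle and deep thirds of the libraries, and take the best twenty that pass. Pairs that collapse after adjustment are too ambiguous to justify a year of work.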